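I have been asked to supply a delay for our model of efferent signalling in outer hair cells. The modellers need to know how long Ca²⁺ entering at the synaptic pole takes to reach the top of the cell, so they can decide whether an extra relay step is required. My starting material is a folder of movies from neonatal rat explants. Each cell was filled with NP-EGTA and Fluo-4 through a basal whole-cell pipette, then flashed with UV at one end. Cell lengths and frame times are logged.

Dividing length by speed is easy, but do these movies give the right speed? NP-EGTA chelates Ca²⁺. The pipette kept delivering fresh cage while removing native buffers, so it probably acted as a sink. That can slow spread as much as threefold and make one direction look twice as fast as the other. The decision about a relay could rest on an artifact, however well we know the concentrations.

I need new movies from intact, unpatched cells, loaded with membrane-permeant esters.

First I will make 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM. Just before use, I will dilute each to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion. The explants get 40 minutes at 37°C and three rinses in L-15, then go straight to imaging at room temperature.

I will aim a UV spot about 5 µm wide at the base, starting near 5 ms and lengthening the flash only until the apex responds measurably. If loaded neighbors add background, I will use the confocal.

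For each pixel, I will calculate (F − F₀)/F₀, with F₀ its preflash mean, and plot that against axial position and time. The slope of distance against half-rise time estimates speed, and path length divided by speed gives the delay.

Two features need watching. A plateau that lengthens with response size suggests saturated dye, so I would weaken the flash. A delayed spatial peak away from the spot suggests release from stores, which the model would need to include. Since internal concentrations are unknown, any comparison with the reverse direction must use the same loading batch and similar amplitudes.

I will give the modellers a range, because esters still add buffering and the evidence for the pipette effect is limited. Comparing the old and new movies will show how much the delay depends on preparation, though it cannot prove the sink explanation.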